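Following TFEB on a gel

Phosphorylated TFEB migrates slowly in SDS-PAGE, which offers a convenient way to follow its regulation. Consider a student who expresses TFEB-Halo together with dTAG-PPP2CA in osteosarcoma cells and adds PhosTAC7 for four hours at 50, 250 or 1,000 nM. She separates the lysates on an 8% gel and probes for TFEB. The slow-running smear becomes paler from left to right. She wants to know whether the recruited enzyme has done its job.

The usual first move is to measure the upper smear and treat its disappearance as phosphate removal. Dephosphorylated protein, however, should reappear lower in the lane, leaving the total about constant. Chloroalkane bridges between HaloTag and dTAG can instead reduce the amount of TFEB-Halo, so that higher doses give paler bands at the same height.

To tell these outcomes apart, mark the dephosphorylated position with lambda phosphatase, roughly 20 apparent kDa lower. Integrate all TFEB signal down through that position and divide by a loading control. Run the doses in cells with matched levels of active PPP2CA, the H118Q mutant or dTAG alone. A real shift needs both the compound and the active enzyme, whereas compound-driven depletion appears in all three.

When there is fading and no shift, exchange the tags. With bromoTAG and dTAG, non-covalent BDPIC allows the very same phosphatase to shift TFEB quickly. Begin at 100 nM for two hours. Halo bridges reportedly succeed with some other substrates, so suitability must be settled target by target.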